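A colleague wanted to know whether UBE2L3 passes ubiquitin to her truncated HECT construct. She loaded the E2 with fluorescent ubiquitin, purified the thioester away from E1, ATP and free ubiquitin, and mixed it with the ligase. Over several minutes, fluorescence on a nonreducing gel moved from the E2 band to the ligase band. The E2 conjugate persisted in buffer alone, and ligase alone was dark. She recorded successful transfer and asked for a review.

All the ubiquitin in this reaction arrived already attached to the E2. Dependence on an E2 can mislead when a truncated HECT shares a tube with E1, ATP and free ubiquitin, because the E2 protein might promote conjugation without carrying anything. That design calls for a catalytically dead control. Here, purification removed the other possible source of activated ubiquitin, so the label on the ligase must have come from the E2. The buffer control also shows that the conjugate was otherwise stable. Her conclusion stands, and she can proceed as planned.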